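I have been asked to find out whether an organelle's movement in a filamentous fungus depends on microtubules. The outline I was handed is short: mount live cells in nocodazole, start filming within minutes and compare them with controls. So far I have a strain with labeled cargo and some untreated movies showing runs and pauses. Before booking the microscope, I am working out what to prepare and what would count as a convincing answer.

Cargo that keeps moving in a drug is informative only if the tracks have gone, and fungal microtubule bundles can outlast surprisingly high doses. Budding yeast protocols use about 50 µM nocodazole, yet Podospora anserina keeps bundles at 175 µM and needs about 350 µM to lose them at once. The reason is unknown. That figure has slim support, and experience varies between labs, so I must verify it in my fungus.

My stock has to let me go that high. I will dissolve 10 mg/mL (33 mM) in DMSO, with gentle warming if needed. Percent solvent equals 100 times the working concentration over the stock concentration. Thus 350 µM, made with 10.5 µL per mL of finished medium, brings about 1.1% DMSO, and my controls get the same. I will dilute immediately before mounting and watch for crystals.

Next comes the deciding experiment. I will put cells expressing fluorescent tubulin through a roughly twofold series from 30 to 350 µM and keep the lowest dose that leaves no bundles by filming time. Cell type, mount and delay must match the real assay, since some cells have thicker bundles than others. I should remember that tagging tubulin may change sensitivity, and that a long incubation would need its own titration.

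Then I will film cargo and microtubules together wherever possible. Because untreated cargo also pauses, I will use whole recordings to score the fraction migrating, leading-edge speed and, for anything that stretches, maximum length.

Finally, an arrest could simply mean sick cells. I will look for movement returning after washout and for cargo following bundles in untreated cells. Actin gets a separate test with latrunculin B, for which 25 µM is a Podospora starting point, and I will confirm that the filaments disappear.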